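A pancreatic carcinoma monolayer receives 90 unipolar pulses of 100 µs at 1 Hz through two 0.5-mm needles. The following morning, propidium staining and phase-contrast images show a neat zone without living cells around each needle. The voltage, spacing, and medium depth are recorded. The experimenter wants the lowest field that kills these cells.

Cells die wherever the field exceeds a threshold, so the border marks that threshold. In uniform medium, field scales with voltage V, giving

threshold = V × e(r),

where e(r) is the field per volt at border distance r, simulated for the actual geometry 5 µm above the bottom. Both e and r are doubtful here.

First, e assumes unobstructed current. Lethal trains of pulses around 100 µs or longer can insulate a thin cathode with bubbles, changing the field unpredictably at both needles. A wider cathode has a lower surface field, so repeat with a 1.2-mm cathode and 0.5-mm anode, centered 2.2 mm apart. Measure r from the anode center, perpendicular to the line between them.

Second, r assumes a stationary border. Overnight, detachment and repopulation can move it inward. Since e falls roughly as 1/r, a radius one-fifth smaller inflates the threshold by about a quarter. Therefore, stain at 2–4 hours.

The dimensions are provisional, and labs report mixed results. Watch for gas, compare staining times, and confirm that a second voltage returns the same threshold.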